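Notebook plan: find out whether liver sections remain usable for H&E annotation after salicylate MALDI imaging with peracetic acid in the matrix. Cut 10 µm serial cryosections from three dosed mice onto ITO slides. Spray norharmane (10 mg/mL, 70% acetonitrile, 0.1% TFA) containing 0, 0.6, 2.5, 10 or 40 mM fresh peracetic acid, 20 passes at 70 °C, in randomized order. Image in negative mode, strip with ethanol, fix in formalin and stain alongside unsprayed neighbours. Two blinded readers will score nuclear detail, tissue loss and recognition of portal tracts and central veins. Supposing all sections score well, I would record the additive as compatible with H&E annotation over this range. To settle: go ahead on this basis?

The readers' scores will reflect dye binding and preserved architecture, which are the same properties that annotation requires. Peracetic acid could plausibly oxidize unfixed tissue, weaken nuclear staining or loosen sections from the ITO coating. Any such damage severe enough to matter should appear in the scores for nuclear detail, tissue loss or landmark recognition. Large vessels might remain recognizable in a damaged section, but scoring nuclei separately guards against that false reassurance.

Solvent, heat, laser exposure and ethanol stripping could also affect morphology. The matrix-only sections separate those effects from the additive, while unsprayed neighbours show the staining attainable in the same tissue. Residual norharmane is unlikely to imitate good nuclear detail, and any interference from it would appear in that comparison. Randomized spraying keeps drift from systematically following concentration.

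A subtler possibility is that every section scores well because little oxidant reaches it. Peracetic acid is volatile and reactive, so some may evaporate, decompose or react with the matrix during spraying at 70 °C. That would undermine a claim that liver tolerates a known delivered dose. Here, however, the question is whether sections remain usable after this particular procedure, with fresh additive at stated concentrations in the spray solution. Losses during spraying are part of that procedure, so good scores would still answer the question. Likewise, whether the additive improves salicylate detection or displaces the analyte is a separate matter on which the proposed record makes no claim.

It is reasonable to go ahead as planned. If all sections score well, there is little risk in recording the additive as compatible with H&E annotation at up to 40 mM in the matrix solution. Confidence in that reading is fairly high for liver under these spraying and staining conditions.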